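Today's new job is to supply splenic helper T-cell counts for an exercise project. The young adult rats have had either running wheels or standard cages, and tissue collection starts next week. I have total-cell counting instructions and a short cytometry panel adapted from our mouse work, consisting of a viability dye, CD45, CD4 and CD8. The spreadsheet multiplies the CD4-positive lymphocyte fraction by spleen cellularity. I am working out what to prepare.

I need to add CD3, or this spreadsheet will count B cells as helper T cells. The mouse shortcut fails because the majority of rat marginal zone B cells bear CD4. They are plentiful, and almost half overlap T cells in brightness, so raising the threshold will not rescue the count. Any effect of running on the marginal zone could masquerade as a T-cell change.

I will gate live CD45-positive singlets, then require both CD3 and CD4. The helper count will be that gate's fraction of live leukocytes multiplied by the viable leukocytes per spleen.

On the first sample, I will also stain CD45RA and HIS57. I expect many CD4-positive, CD3-negative lymphocytes to be CD45RA-positive and HIS57-bright, with follicular B cells largely lacking CD4. The evidence covers just two inbred strains, so ours deserves a look. If the signal seems doubtful, I will try a second clone, exclude CD11b/c-positive and OX-62-positive events, and confirm it in IgM-high, IgD-low cells.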